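On first skimming the cotton reporter method, I took the brightest signal for the truest. That was too quick. The bacterial strains that give the most reporter expression, for unknown reasons, also provoke the most wound-responsive transcription, so a promoter's apparent activity may partly reflect infection. What I take from this is that getting cells ready for an assay can change the trait being assayed.

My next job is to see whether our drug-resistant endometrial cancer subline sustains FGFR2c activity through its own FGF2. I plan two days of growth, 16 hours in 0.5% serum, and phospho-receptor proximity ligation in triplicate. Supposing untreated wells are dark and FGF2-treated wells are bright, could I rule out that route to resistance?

My serum step corresponds to the inoculation, and basal phosphorylation to the promoter's normal activity. The mechanisms differ, and cotton can't tell me the direction. For that I need a particular fact: starved endometrial cancer cells can lose much of their FGF2, which probably explains why their basal signal fades while added ligand still works. I could abandon a real loop on the strength of a control that only proves the receptor responsive.

So I couldn't rule it out. Nor can I assume the loss, as other labs see FGF loops withstand starvation in different cells. I'll make fresh 10% serum my main condition, keep 0.5% beside it, and test both with 300 nM of the FGFR inhibitor infigratinib for 30 minutes. I'll also stain untreated wells for FGF2 in each. If ligand and inhibitor-sensitive signal drop together on starvation, I'll pursue the resistance question in full serum.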